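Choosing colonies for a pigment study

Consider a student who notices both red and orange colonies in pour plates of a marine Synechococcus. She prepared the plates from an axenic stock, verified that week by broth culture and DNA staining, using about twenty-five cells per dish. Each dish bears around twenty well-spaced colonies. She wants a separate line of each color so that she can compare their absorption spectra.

Ordinary colony picking is appropriate here. Pour plates are unreliable for purifying mixed cultures, where heterotrophs probably travel through the gel to reach colonies. That is when dried spots on a membrane over helper bacteria earn their extra effort. Her stock contains no heterotrophs, and most of its cells grow without assistance.

She should lift several isolated colonies of each color with sterile tips, grow them separately under identical light, and confirm purity as usual. She can then record spectra at the same growth stage.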